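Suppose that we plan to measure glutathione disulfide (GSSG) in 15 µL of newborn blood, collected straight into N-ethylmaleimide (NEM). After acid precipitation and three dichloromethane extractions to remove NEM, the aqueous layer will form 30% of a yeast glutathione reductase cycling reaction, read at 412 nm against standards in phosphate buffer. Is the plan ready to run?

Oxidation of glutathione during handling is the usual fear, but immediate NEM treatment prevents that. More troubling is that the samples pass through a cleanup which the standards never see. Cleanups can leave behind substances that weaken detection, so samples read low against clean references. Routine desalting of peptides, for example, can reduce the number identified by mass spectrometry, probably in part because polymers and detergents come along and suppress the signal.

Here the likely passenger is dichloromethane dissolved in the aqueous layer. With this much extract, the reductase runs at about half speed, and the infants would seem to have half their true GSSG.

The solvent should therefore change, though not to chloroform or ethyl acetate, which cost even more. Use 1-octanol, which preserves about 95% of the rate. Shake 150 µL of supernatant with 750 µL for two minutes, spin, and discard the upper layer. Extract three times in all, then neutralize and assay without evaporation. Process the standards identically, since the precipitating acid also inhibits.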